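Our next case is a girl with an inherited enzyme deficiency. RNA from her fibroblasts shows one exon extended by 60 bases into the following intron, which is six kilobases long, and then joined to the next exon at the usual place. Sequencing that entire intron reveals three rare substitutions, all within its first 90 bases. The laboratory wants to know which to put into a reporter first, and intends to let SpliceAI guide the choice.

Is that good enough? Remember that SpliceAI can overlook variants at branchpoints, so near the acceptor end of an intron we select by mapped position and also flag new acceptor dinucleotides. But look at where her variants are. All three lie almost six kilobases from the acceptor, and the RNA points to a shifted donor. A branchpoint search has nothing to add. The laboratory should go ahead, score the three, favor the one whose predicted donor change matches the observed junction, and compare it with the normal allele in the reporter.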